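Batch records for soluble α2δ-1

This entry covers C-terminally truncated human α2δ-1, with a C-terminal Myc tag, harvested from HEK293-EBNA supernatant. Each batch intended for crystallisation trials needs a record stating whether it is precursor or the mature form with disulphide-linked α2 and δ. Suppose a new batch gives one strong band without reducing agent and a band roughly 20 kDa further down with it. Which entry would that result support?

That gel cannot justify entering "mature". This protein is mostly uncleaved and still shows such a drop, whose cause is unknown.

1. Heat two samples equally, one with DTT and one without, so that reduction is the only difference.
2. Use a gel that keeps 10–25 kDa material, because free δ could otherwise run off.
3. Blot for Myc, which marks the end that cleavage would release. Expect it to remain in the lowered main band, showing an intact chain. Any minor signal around 25 kDa is probably δ from a little cleaved protein.
4. Confirm by mass, which is independent of gel mobility. Keep aliquots in PBS with and without 10 mM DTT overnight at 4 °C, desalt, and compare their linear-mode MALDI-TOF spectra in sinapinic acid. Expect essentially equal masses.
5. If the tests conflict, first try a denaturing reduction, because surviving disulphides could hide a cut.
6. Enter "mostly uncleaved" when the main species keeps its tag and mass. Enter "mature" only when it loses both, since released δ takes both with it.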